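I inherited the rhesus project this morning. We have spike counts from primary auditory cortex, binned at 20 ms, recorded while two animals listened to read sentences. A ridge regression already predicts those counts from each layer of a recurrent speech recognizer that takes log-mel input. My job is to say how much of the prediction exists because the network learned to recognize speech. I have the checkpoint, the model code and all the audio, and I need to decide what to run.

First I must build the untrained comparison from the model code, using its default initialization and several seeds. I will keep the log-mel preprocessing and load nothing from the checkpoint, including normalization statistics.

Shuffling the checkpoint's weights is tempting because their distribution would stay the same. But default weights are usually small and pass most of the input along, whereas trained weights tend to be larger and can destroy stimulus information once scrambled, probably by saturating units. I would be counting that damage as learning.

To test my control, I will regress the spikes directly on the log-mel input with identical lags. Early untrained layers should score about the same. If they fall far short, I will look for saturated or silent units before going on.

I will then report trained minus re-initialized scores beside the best spectrogram baseline, chosen on validation data from candidates including log-mel and a cochleagram. The benefit may be modest, since this network is handed a spectrogram. Direct evidence on shuffling is limited, so learning its cost here would mean running both controls.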